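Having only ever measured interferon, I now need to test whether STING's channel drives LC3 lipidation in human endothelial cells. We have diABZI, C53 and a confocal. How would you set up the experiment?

I'd compare vehicle, diABZI, C53 alone and diABZI followed by C53, imaging LC3 puncta and blotting matching wells for LC3-II, which is the direct readout of lipidation. C53 blocks the channel but is also a STING agonist, so it needs its own arm. Given before or with diABZI, it can trap STING before the Golgi, which alone could prevent lipidation. This may not hold in your cells, so check with a simultaneous-addition arm.

- Use early-passage cells at about 70% confluence on gelatin-coated coverslips. Keep them in complete medium, because starvation raises background LC3 puncta.
- Pilot 1 µM diABZI alone at 0, 30, 60, 90, 120 and 240 minutes. Find when STING peaks at the Golgi before LC3 puncta form, probably around 60 minutes.
- Add 10 µM C53 at that time without washing, matching DMSO throughout. Don't wait longer, as it won't undo established lipidation. Harvest at the earliest clear LC3 response, usually two hours after diABZI, for three independent experiments.
- Fix in cold methanol for ten minutes and stain for LC3B, STING and GM130. Use paraformaldehyde and saponin if your STING antibody dislikes methanol, since Triton can weaken LC3 staining.
- Take short z-stacks at fixed settings, choosing fields by DAPI. Measure punctate LC3 intensity in about 50 cells per condition, as clustered puncta are hard to count.
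- Run fresh lysates on a 15% gel and transfer to 0.2 µm PVDF. LC3-II is the lower band, at about 14 to 16 kDa. Normalise it to actin, and blot pSTING and pTBK1 too.

If the channel drives lipidation, diABZI should increase LC3-II and perinuclear puncta, and delayed C53 should suppress both while STING still reaches and leaves the Golgi. Judge that by imaging, since trapped STING is also phosphorylated. Your interferon assay is a handy extra check that signalling survives.

Include 50 to 100 µM monensin for an hour, with and without C53. It induces lipidation independently of STING, so C53 should leave it intact. If only monensin works, check STING expression and phosphorylation. Leave out the bafilomycin used in standard autophagy protocols, because it blocks this V-ATPase-dependent form of lipidation.

For stronger evidence later, knock out STING and compare rescue with wild type and a channel-impaired mutant.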